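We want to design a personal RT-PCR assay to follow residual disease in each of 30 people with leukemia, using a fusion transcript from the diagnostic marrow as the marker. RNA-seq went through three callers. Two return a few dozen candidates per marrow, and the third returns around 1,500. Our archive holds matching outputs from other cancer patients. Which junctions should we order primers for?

The telling detail is that third caller's output. A pair's pooled archive count equals detected carriers plus noncarriers miscalled by anything, so this caller will dominate the second term and can make an excellent marker resemble background. Demanding a second vote removes its solo errors from that term.

Accordingly, record who called what in every sample. Shortlist diagnostic pairs with two votes, then compute the share of archived patients with two votes in one sample. Reject pairs whose share far exceeds plausible driver prevalence. Callers can err together, so confirm chosen junctions in diagnostic RNA.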